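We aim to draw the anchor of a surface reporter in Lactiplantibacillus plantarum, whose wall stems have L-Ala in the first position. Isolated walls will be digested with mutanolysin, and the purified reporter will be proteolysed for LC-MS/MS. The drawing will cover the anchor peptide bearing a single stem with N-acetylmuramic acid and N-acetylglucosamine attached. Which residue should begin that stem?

Muramic acid is joined to a wall stem through the stem's first residue. A single stem that still carries the sugar therefore retains that residue, which in this species is L-Ala.

The starting residue does become a question with sugar-free stems. On a protein released from intact C. difficile by the CD27L catalytic domain, the main stem begins at D-Glu yet has the mass of an untrimmed tripeptide, so fragments must decide. Our anchor's attached sugar excludes that alternative, and it has no second stem whose start could differ.

We will follow the ordinary assignment. We will end the reporter's peptide at the sorting-motif threonine, add the masses of the expected disaccharide-bearing monomers, and allow for this organism's known amidation and acetylation. Precursors will be matched at the instrument's usual tolerance, with routine inspection of the tandem spectra for the peptide's identity and the sugars. Stereochemistry will be stated as inferred from established wall chemistry.

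We will draw L-Ala first, attached to muramic acid.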